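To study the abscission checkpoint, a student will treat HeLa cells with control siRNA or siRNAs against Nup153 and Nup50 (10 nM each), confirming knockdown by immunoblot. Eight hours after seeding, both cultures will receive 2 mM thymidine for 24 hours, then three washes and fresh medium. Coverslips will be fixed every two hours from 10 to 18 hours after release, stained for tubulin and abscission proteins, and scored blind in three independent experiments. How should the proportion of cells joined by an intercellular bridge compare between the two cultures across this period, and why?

The proportion of bridged cells reflects how quickly cells enter cytokinesis and how long they remain connected. Thymidine holds cells at the G1/S boundary or within S phase. After release, HeLa cells need roughly 8 to 12 hours to reach mitosis, so a broad wave of bridges should appear during the sampling period. Control bridges are cut within roughly one to two hours. Depleting Nup153 and Nup50 disturbs nuclear pore basket reassembly and sustains Aurora B signalling, which delays ESCRT-III-mediated abscission. Assuming transfection at seeding, sampling falls 42 to 50 hours later, when knockdown should be well established.

One concern is that synchronisation could damage cells, leaving them unable to divide their bridges and mimicking a regulated pause. Thymidine does cause replication stress, but a single block is largely reversible and both cultures receive it. To explain a large difference, it would have to disable abscission selectively in much of the depleted population. That is much less likely than the established checkpoint response, especially if control bridges clear on schedule. Rapid bridge resolution after brief Aurora B inhibition, without increased binucleation, would demonstrate reversibility directly.

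Depletion could also slow entry into mitosis, making a late wave look like persistent bridges at a single time point. A modest lag is plausible, but it would need to last several hours to explain the late excess, and the five time points should reveal it as a correspondingly late rise.

Both cultures should therefore show rising bridge frequencies at about 10 to 12 hours, with little difference initially. Controls should peak at roughly 12 to 14 hours and then decline as abscission finishes. The depleted culture should climb higher and stay elevated, with the clearest difference at about 16 to 18 hours, because cells keep entering cytokinesis while the abscission checkpoint delays their separation.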